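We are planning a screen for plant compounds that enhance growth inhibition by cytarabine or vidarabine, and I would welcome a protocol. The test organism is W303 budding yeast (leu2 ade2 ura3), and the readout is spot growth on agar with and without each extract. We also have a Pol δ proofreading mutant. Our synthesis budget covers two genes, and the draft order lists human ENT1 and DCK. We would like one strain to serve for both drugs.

Your order contains no good activator for vidarabine, which is half of your screen. DCK phosphorylates it relatively poorly, and the native yeast adenosine kinase does not provide useful sensitivity. Meanwhile, ENT1 supplies transport that yeast can manage alone on suitable plates. Since the first phosphorylation is the main limitation, buy human adenosine kinase (ADK) in its place.

1. Assemble ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator. Insert this single construct at LEU2 in both the parent and the proofreading mutant.
2. Restore ADE2 and URA3, then pour defined agar containing no thiamine, adenine, uracil or leucine. Check your nitrogen base, because standard formulations include thiamine. Its absence may derepress native transporters, though that mechanism is unproven.
3. Spot threefold dilutions of both engineered strains and a kinase-free control across a range of each drug, and record growth for five days.
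4. Try roughly 10–20 μM first, adjusting until the mutant is inhibited and the parent is spared. Those starting doses derive from strains with hENT1 and thymidine kinase as well, so your own titration decides. Screen the engineered parent at the chosen dose, with extract-only plates alongside.
5. Immunoblot both kinases in each strain, and again with promising extracts, because altered expression can imitate a replication effect. Use gemcitabine to check specificity, expecting similar inhibition of mutant and parent.

This pair is enough to sensitise W303, but its advantage over ENT1 plus DCK has not been measured, and the role of each kinase is inferred from its known substrates. Your pilot should therefore confirm a response to both drugs. If either stays weak with both proteins present, add ENT1 then. Recheck sensitivity before moving to rich medium or other analogues.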